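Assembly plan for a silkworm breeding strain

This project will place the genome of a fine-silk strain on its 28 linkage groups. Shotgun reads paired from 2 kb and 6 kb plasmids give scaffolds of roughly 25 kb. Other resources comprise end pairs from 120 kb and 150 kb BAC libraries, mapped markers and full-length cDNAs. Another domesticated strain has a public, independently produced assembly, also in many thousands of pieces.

**Rationale.** Each BAC reaches five or six scaffolds ahead. Regardless of dense coverage, adjacent scaffolds can enter different chains that count one another as gaps. Intermediate links are therefore a prerequisite, and the public draft supplies them without sequencing, since the two assemblies seldom break together.

**Procedure.** Every join will need two lines of support. With plasmid scaffolding complete, we will align the strains, filter hits according to single-copy divergence, and build unique anchors by dynamic programming. Our scaffolds will be connected where they follow one another along a public scaffold. We will adopt their arrangement and approximate spacing while retaining only our own bases. The 120 kb library comes next, then the 150 kb library, and finally the map.

**Validation.** Support for this strategy is limited to rice, so we will examine marker order, intact cDNA placement and total span. A span far above the size estimated from starting scaffolds plus unassembled reads will indicate interleaving. Should markers show that the strains are rearranged, 40 kb fosmid ends will provide the bridge instead.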